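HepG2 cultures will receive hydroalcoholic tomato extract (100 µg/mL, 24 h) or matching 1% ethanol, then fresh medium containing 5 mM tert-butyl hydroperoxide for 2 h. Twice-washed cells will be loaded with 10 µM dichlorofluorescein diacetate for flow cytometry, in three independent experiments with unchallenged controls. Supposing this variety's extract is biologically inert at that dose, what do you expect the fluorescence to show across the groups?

The obvious expectation is low fluorescence in unchallenged cells and a marked rise after tert-butyl hydroperoxide, of about the same size whether the cells received extract or ethanol.

That could be undone if the extract itself injured the cells. Damaged cells cleave and retain the probe poorly, so they can look dim and mimic antioxidant protection. However, this requires toxicity at 100 µg/mL, and an extract that is inert at that dose has none. The 1% ethanol is matched, and the medium change and two washes leave little extract to quench fluorescence or react with peroxide. The 5 mM challenge is strong and may damage some cells, but it will do so equally after either pretreatment, and ordinary gating on intact cells keeps the comparison fair.

The straightforward expectation holds. Unchallenged groups should share a low baseline, and the two challenged groups should show overlapping histograms shifted to higher fluorescence. Their medians should differ only by experimental scatter across the three runs, with no protection from the extract.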